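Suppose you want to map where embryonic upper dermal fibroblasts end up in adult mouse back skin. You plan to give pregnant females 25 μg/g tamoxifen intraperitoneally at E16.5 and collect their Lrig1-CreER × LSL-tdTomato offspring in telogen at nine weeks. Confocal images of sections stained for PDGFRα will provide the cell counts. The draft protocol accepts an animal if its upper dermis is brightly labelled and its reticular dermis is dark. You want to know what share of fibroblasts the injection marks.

**1. What should a well-induced animal look like, and does the acceptance rule allow for it?**

After efficient induction at E16.5, this trace extends beyond the upper dermis in adult back skin. Label accumulates in the dermal sheath and also appears in reticular fibroblasts and occasional Sca1+ cells of the adipocyte layer. The draft rule would therefore reject good animals. Keep the requirement for good upper dermal labelling and delete the requirement for dark reticular dermis.

**2. What should serve as the negative control?**

Use about three mice that were never induced, matched to the others for genotype, age and hair cycle stage. Here that means nine-week-old telogen animals carrying both alleles, born to mothers given no tamoxifen. They show how much label each compartment acquires without the injection. This matters because recombination without tamoxifen after birth is a possible, though unproven, source of deep label. Almost half of fibroblasts express Lrig1 in anagen, and cells labelled then need not descend from those expressing it at E16.5.

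**3. How do you get from the images to an answer?**

First, outline the upper dermis, dermal papilla, arrector pili, dermal sheath, reticular dermis and adipocyte layer. Keep the sheath apart from reticular fibroblasts, since pooling them would distort the reticular value. Sca1 can help identify lower dermal cells. Do not rely on Dlk1 protein, which is lost after birth, or define papillary cells by CD26, which most telogen fibroblasts carry.

Next, calculate for every animal and compartment:

Labelled fraction = tdTomato+ PDGFRα+ cells ÷ all PDGFRα+ cells.

Finally, subtract the never-induced mean from the induced mean in each compartment. If both groups lack reticular and adipocyte layer label despite good upper dermal labelling in the induced mice, treat the trace as restricted under your conditions. Otherwise, keep the animals with deep label and report each compartment's excess over background as the share marked by the injection.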